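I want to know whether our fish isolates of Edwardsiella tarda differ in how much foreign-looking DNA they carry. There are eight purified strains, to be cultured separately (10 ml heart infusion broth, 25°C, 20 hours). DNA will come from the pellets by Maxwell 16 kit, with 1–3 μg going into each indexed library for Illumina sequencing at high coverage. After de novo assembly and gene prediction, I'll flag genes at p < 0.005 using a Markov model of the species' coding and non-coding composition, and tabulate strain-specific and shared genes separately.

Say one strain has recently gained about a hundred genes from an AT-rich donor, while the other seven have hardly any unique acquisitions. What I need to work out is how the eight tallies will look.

E. tarda is fairly GC-rich, at roughly 57–60%, so recently acquired AT-rich genes will fit its composition model poorly and will have had little time to drift towards it. Most should be flagged, although short or less atypical genes may be missed.

Could DNA from another organism mimic this? It would have to be abundant enough to assemble into about a hundred genes in just one sample. These are purified strains grown separately, and micrograms of DNA from dense cultures will swamp traces from reagents or broth. Any trace contigs would also have conspicuously low coverage, so contamination is not a realistic driver of the tallies.

All eight will have some background. With roughly 3,500 genes, the threshold alone would flag around 15–20, and ancestral islands and atypical native genes will add more. These will fall mainly in the shared column and be similar across strains.

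The shared tallies should therefore be nearly level, while the strain-specific tallies will show one clear outlier, with many dozens to about a hundred flagged genes, against zero or a handful in each of the other seven.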